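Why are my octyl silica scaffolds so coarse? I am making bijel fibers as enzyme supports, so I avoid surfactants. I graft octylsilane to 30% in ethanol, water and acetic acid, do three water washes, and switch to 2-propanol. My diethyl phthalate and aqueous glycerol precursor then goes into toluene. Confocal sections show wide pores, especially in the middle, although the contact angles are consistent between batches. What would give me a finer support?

Put a pH electrode in the dispersion after your last water wash. It will probably read about 3 because of leftover catalyst. Particles taken from that water remain weakly ionized in 2-propanol, which favors coarse networks. You might expect low charge to help them reach the interface and jam it early, but that predicts the wrong trend. Dried-film contact angles are too insensitive to reveal the problem.

While the particles are still in water, add 0.1 M NaOH dropwise to a measured pH of 7–8. Avoid overshooting, as silica dissolves beyond pH 10. Spin down and redisperse in 2-propanol twice, ending at 30–40 wt%. Check that the particles remain near their primary size and that their electrophoretic mobility is more negative. Even a small shift can matter.

With dodecyl silica, expect domains around a tenth as wide. Guidance for octyl silica is thinner. Your 30% lies within its useful 25–35% range, but expect micrometer-scale networks. Cross a few grafting levels with pH 7 and 8, and measure pores across the whole radius.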